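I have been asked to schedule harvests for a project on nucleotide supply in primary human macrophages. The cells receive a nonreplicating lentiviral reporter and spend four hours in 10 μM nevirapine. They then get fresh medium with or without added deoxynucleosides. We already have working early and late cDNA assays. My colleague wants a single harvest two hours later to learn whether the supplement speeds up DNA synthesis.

What catches my eye is that the dose is about a hundred times the half-inhibitory concentration, and one medium exchange is supposed to undo it. With relative rate near 1/(1 + C/0.1 μM), a residual concentration C of just 0.1 μM would halve synthesis. In 293T cells, suppression can outlast such a pulse for reasons still unknown. I have no equivalent evidence for macrophages, but two nearly flat curves could make an effective supplement look useless.

I will therefore measure recovery first. For each medium, I need never-treated, pulsed and continuously blocked wells, all refed alike. I will assay both products at the exchange, hourly afterward and over the next few days, since macrophages copy vector DNA slowly. Using one untreated reference, I will ask whether pulsed wells pull away from blocked wells as steeply as never-treated wells initially rise.

If they lag, I will try more rinses, less drug and a shorter hold. Unless one of those gives a prompt restart, we should test the supplement without the pause.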